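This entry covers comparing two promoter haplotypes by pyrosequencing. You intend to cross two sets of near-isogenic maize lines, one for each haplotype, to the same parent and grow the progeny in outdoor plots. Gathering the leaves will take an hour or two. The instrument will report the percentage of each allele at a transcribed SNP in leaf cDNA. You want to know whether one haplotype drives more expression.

Interleave the haplotypes in both planting and sampling. Put them in side-by-side pairs within randomised blocks, take leaves in plot order, and note the order, time, collector and position.

Sampling one haplotype at a time seems safe because each reading has an internal reference allele. However, that reference corrects only for influences acting equally on both copies. In field-grown hybrid maize leaves, a small minority of genes, still hundreds, change allelic ratio with sampling order in roughly an hour and a half. It is unclear whether timing or location is behind this. Calibrating against genomic DNA addresses assay bias but cannot remove a shift in the RNA itself.

Before comparing means, plot haplotype against order and position. If the groups overlap, fit the log2 allele ratio on haplotype, block, collector and a cubic in order for each collector. Inspect the order terms to see whether your gene is detectably affected.

Accept a difference that persists in this interleaved, adjusted comparison as evidence of a cis effect in these leaves and conditions. If the haplotypes were sampled back to back, mark the result confounded and repeat with them interleaved.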